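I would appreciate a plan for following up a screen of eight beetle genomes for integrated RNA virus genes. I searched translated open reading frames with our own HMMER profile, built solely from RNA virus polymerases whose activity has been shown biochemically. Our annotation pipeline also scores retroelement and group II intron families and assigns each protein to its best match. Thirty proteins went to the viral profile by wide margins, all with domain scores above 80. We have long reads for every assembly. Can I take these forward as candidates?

Yes, take all thirty forward. Strong matches become misleading when a profile for RNA-dependent RNA polymerase (RdRp) was partly trained on reverse transcriptase (RT) relatives, as has happened with Pfam's PF05919 and PF00680. Such an alignment has to be divided and its profiles rebuilt. Yours contains only demonstrated viral polymerases, so there is nothing to divide. Your pipeline has also made the comparison against RTs that any such screen needs.

The ordinary follow-up is enough.

1. Confirm each annotation. Your domain scores already exceed the working threshold of 50, which gives one kind of support. Add at least one more, such as a PalmScan RdRp core, a BLASTP bit score above 50 against a known RdRp, or a Foldseek bit score above 100 between the predicted structure and an RdRp. These cutoffs are approximate, and the tests share evidence. Drop any protein that these searches clearly identify as an RT.
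2. Keep candidates whose closest database matches are uncharacterized insect proteins. Those entries may be related viral insertions that nobody has labelled.
3. Build a tree to find each candidate's nearest viral relatives. Use a broad reference set with a few RTs as outgroups, and be cautious about assigning long branches to a family.
4. Test integration, which deserves most of your effort. Look for beetle genes or repeats on both sides of each locus, and require long reads that cross the junctions. Check that read depth resembles that of the neighbouring DNA. A polymerase match alone cannot show that a sequence sits in a chromosome.
5. Compare the flanks across your eight genomes, so that one inherited insertion is not counted as several independent events.
6. Report the profile's training sequences and the number of candidates remaining after each step.

Loci with both polymerase support and verified host flanks can be described as endogenous viral elements.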